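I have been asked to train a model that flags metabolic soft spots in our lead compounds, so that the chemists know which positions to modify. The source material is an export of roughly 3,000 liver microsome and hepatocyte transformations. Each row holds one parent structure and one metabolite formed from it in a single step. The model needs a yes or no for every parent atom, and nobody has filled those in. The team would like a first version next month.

I should build the training labels from maximum common substructure (MCS) alignment, and test any other mapper before substituting it. My rows omit co-reactants, so added atoms have no source. RXNMapper can assign an existing carbonyl oxygen to a new hydroxyl, inventing bond changes that my model would learn as soft spots. That is probably why it can cost nearly twenty points of exact agreement with experts. LocalMapper does about as well as MCS, so learned mappers are not all suspect.

After standardising charges and tautomers, I will sort the pairs into additions, eliminations and complex changes. Chemical rules then pick where each reaction starts, such as the atom gaining a neighbour or the carbonyl carbon of a hydrolysed ester. Symmetry-equivalent atoms get labels too.

The ranking rests on one database, so I will hand-label about 140 random rows before training. I will count exact, partial and neighbour-only matches separately, because accepting any overlap rewards a mapper for marking extra atoms. Any remaining review time goes to the complex changes.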